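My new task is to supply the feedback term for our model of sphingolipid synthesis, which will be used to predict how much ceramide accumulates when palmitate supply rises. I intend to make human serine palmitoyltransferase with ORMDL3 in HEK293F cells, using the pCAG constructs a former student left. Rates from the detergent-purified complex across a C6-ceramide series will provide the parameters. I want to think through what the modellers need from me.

If I rush, I could hand over a basal rate about twice too high and a feedback strength of zero, and every prediction would inherit both errors. Those are the effects of one 14-nucleotide cloning remnant ahead of the ORMDL3 start codon in this vector and cell line. Most of the protein comes out apparently shortened at the N-terminus, yet it assembles with the enzyme. Neither good copurification nor a correct coding sequence would warn me, and replicates would only repeat the error.

My first job is therefore to read the student's upstream junction. If the remnant is there, I will reclone through a restriction site that drops all 14 bases. I must leave asparagine 2 alone, since an alanine there nearly eliminates inhibition. I do not need to settle the mechanism, because removal is known to restore regulation.

Then I will look for one full-length band and a fall in activity of slightly more than half at saturating C6-ceramide. I will fit the feedback term only to rates from a preparation that passes both checks.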